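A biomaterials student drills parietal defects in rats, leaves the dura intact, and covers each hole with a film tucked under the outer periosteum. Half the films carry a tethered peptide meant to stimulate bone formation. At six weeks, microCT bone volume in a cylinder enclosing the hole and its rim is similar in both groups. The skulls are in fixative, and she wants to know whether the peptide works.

**1. Why might the scans overlook an active peptide?**

A tethered peptide reaches only cells touching the film, whereas the cylinder also counts old bone and repair from below. In adult mice, roughly 60% of new bone grows along the dura. The rat proportions need measuring in her controls.

**2. Suppose outer bone doubles, but normally supplies a tenth of new bone. What would microCT show if two thirds of control bone volume is old?**

Multiply each site's share by its fractional change, add the products, and multiply by the fraction that is new. Here, 0.1 × 1 × 1/3 gives about 3%, which is easily lost in variation between rats.

**3. What should she measure instead?**

She should decalcify with both surfaces preserved and stain central sagittal sections with hematoxylin and eosin. Following the cement line, she traces new bone separately on the outer surface, leading edge and dural surface, including at least 0.5 mm of flank. She averages each area per rat. After confirming where the film lay, she tests the contacted sites as primary, with dural bone as an internal comparison.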